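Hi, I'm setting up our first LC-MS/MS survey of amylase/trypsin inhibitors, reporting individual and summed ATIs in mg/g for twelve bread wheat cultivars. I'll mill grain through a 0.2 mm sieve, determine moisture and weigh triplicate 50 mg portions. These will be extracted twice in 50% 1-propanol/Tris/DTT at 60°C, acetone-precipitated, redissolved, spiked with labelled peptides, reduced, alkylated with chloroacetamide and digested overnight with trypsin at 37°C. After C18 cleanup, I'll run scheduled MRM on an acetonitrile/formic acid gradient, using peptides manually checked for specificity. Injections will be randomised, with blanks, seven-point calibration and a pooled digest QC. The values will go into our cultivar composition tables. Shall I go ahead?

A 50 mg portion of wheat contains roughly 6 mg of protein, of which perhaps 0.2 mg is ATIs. A method could therefore recover nearly all the protein and still miss much of the target. Does this one suit that small fraction? Hot, reducing propanol is a gluten solvent, while ATIs are salt-soluble. Some may remain in the residue, and acetone precipitation offers a second chance to lose them. Digestion and measurement look sound, but peptides spiked afterwards correct neither loss. The tables risk holding precise underestimates, with some ATIs affected more than others.

The survey should switch to two 30-minute extractions in 0.5 mL of 50 mM ammonium bicarbonate at room temperature, with the pooled extract dried under vacuum before spiking and digestion. Because the better extractant is not the same in every laboratory, first confirm the choice by comparing individual and summed ATIs from both workflows on replicate portions of two representative flours.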